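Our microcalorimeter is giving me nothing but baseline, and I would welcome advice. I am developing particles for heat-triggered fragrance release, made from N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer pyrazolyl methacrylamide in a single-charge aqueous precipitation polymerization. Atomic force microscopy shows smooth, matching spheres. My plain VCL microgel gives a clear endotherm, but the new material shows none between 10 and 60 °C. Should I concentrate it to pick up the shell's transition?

Hold off on concentrating it, because there may be no shell. The endotherm comes from poly(VCL) releasing bound water. A fast-reacting comonomer with pyrazoles close to the backbone can form particles that leave VCL out, and at your feed they may be almost entirely comonomer. Such particles still look smooth and uniform. Here is how I would proceed.

First, and most importantly, quantify the composition. Dialyze some dispersion, dry it thoroughly and weigh the solid. Add deuterated chloroform and weighed benzyl benzoate, then acquire a quantitative proton spectrum. Poly(VCL) leaves the region above 6 ppm free, so pick a pyrazole signal there that misses the standard's aromatic peaks and the solvent.

Calculate comonomer moles as n = n_ref × (I/H)/(I_ref/H_ref), where I is the integral, H is its number of protons, and "ref" denotes benzyl benzoate. Disregarding crosslinker, VCL moles are v = (m − nM)/139.2, for m grams of solid and comonomer molar mass M. Compare n/(n + v) with your intended 0.15.

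Second, get light scattering sizes at 20 and 50 °C. Equal sizes and absent poly(VCL) resonances indicate exclusion, which would explain your baseline. Larger, more polydisperse particles on warming point to aggregation, which can conceal shrinkage. If VCL is present, look for a turbidity change and weakening poly(VCL) resonances in warm heavy water, and verify recovery on cooling. More calorimetry is worthwhile at that point.

Third, if VCL is missing, change the recipe. A long-spacer pyrazole methacrylate should track its feed at 5–15 mol%, although it is unclear how much of that benefit comes from the spacer and how much from the polymerizable group. To retain your present monomer, cut its loading or inject it roughly three minutes after initiating the other components. Expect some enrichment even then, and adjust the interval by NMR. Repeat your microscopy too, because late addition does not always preserve spheres.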